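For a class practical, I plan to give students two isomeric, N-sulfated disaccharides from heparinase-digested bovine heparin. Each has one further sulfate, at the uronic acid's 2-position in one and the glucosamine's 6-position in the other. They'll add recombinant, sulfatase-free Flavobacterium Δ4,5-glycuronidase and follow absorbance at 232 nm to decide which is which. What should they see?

Stray sulfatase could blur the distinction, but your preparation is free of it.

Your students will be inferring a structure from an absent reaction, which misleads whenever something else can prevent that reaction. With 3-O-sulfated tetrasaccharides, this enzyme often fails despite a free 2-OH, so 2-O-sulfation gets overcalled. That takes an awkward substrate, however, and yours are ordinary disaccharides. The 6-O-sulfated one is a standard substrate, with just the neighbouring glucosamine that the enzyme prefers.

Expect its absorbance to fall as the unsaturated uronic acid is released, while the other sample's stays steady. Run the practical as planned, and have the students assign the 2-O-sulfate to the sample that keeps its absorbance.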